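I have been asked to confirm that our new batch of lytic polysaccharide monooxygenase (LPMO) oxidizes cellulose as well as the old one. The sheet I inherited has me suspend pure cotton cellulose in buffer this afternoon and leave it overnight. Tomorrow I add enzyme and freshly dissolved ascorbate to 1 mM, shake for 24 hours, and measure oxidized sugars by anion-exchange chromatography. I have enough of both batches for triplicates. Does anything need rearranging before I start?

Lignin appears to power LPMOs through soluble phenolics that it cannot readily replace. When it is the sole donor, a long, warm wait with cellulose can lower yield, so I would mix everything at once. Labs disagree about that penalty, so I would also check held against fresh tubes in such an assay.

My cotton contains no lignin, however, and my electrons come from fresh ascorbate added with the enzyme. I will soak the cellulose as written, include no-enzyme and no-donor blanks, and compare the batches by blank-corrected oxidized peak area.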